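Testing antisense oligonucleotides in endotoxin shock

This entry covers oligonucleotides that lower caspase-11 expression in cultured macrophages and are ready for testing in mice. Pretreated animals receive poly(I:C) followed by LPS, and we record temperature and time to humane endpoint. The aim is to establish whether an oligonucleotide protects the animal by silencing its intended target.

1. Give 10 mg/kg poly(I:C), then ultrapure O111:B4 LPS seven hours later, both intraperitoneally. Use PBS, because the insulin in Opti-MEM promotes TLR4-dependent hypoglycemic shock.

2. Titrate around 25 mg/kg in primed wild-type, *Tlr4*−/− and *Casp11*−/− mice. That figure rests on one colony, so check each LPS lot.

3. Adopt the lowest dose that reliably brings *Tlr4*−/− mice to endpoint. This matters most, because gentler challenges can require TLR4 despite priming, letting an oligonucleotide that merely dampens TLR4 signaling look successful.

4. Confirm that *Casp11*−/− mice still fare better, or abandon survival as the readout. Expect only about a quarter to live, and never reduce the dose to save more.

5. Size groups for a log-rank test from pilot survival times, since rescue will be partial. Observe beyond 48 hours, since animals without TLR4 decline later.

6. Compare active oligonucleotide, scrambled control and vehicle in both wild-type and *Tlr4*−/− mice. Require protection in both, and verify tissue knockdown, since downstream effects could also protect.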